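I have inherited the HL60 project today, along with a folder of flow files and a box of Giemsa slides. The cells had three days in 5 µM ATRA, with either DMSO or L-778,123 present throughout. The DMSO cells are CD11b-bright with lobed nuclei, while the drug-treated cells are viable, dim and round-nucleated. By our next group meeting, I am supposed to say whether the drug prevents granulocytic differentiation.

I can't count that agreement as proof. This prenylation inhibitor suppresses lobulation and surface CD11b, the latter probably through trafficking, even in differentiating cells. I need Day 3 RT-qPCR for ITGAM, ITGB2 and JAML against a stable reference. If they rise well above untreated and drug-only levels, following the ATRA control, the program is running. To confirm, I'll wash both agents out of parallel cultures at 24 hours and look for surface markers and respiratory burst on Day 3, expecting nuclei to stay round. I'll report a block only if transcript induction also fails in viable cells.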